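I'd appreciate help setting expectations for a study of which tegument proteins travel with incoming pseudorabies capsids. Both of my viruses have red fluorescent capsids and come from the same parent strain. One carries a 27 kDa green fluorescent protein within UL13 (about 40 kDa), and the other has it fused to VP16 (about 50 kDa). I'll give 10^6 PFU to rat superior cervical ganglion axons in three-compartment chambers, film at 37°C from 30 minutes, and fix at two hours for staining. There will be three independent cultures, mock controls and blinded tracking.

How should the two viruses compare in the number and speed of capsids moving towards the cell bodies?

If I follow one virion, it binds an axon, fuses within minutes and releases its capsid and tegument into the cytoplasm. Much of the outer tegument, including most VP16, then disperses. The capsid keeps the inner tegument proteins UL36 and UL37, which support dynein-driven travel towards the cell body. By 30 minutes, early entrants are moving while others are still entering, so filming should catch the state of interest.

Would that capsid feel the green tag? Adding 27 kDa is substantial for a 40 or 50 kDa protein and could impair its function. To change transport, though, the tag would have to disturb entry or motor recruitment. Tagged VP16 is largely left behind, and UL13, even if some stays aboard, is not a principal motor adaptor or required for retrograde travel. Drag is negligible too, since a domain a few nanometres across adds little to a 125 nm capsid. Both viruses also share the red capsid label, so any cost of that should be common to them.

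I also wonder whether a tag could make one stock less infectious per particle, so that equal PFU delivers more visible capsids. A severalfold difference would show in the counts, but it would not alter the speed of each capsid. I have no reason to expect one if both viruses grow to similar titres. Nor should progeny confuse matters, because two hours is too short for replication and return to the axons.

I therefore expect the two viruses to give similar numbers of retrograde capsids moving at similar speeds, roughly 1 to 2 µm per second during runs, with pauses and occasional brief reversals. Any difference is more likely to lie in the green signal accompanying them. Most moving capsids should lack VP16, while the imaging and staining will show whether detectable UL13 stays with them.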